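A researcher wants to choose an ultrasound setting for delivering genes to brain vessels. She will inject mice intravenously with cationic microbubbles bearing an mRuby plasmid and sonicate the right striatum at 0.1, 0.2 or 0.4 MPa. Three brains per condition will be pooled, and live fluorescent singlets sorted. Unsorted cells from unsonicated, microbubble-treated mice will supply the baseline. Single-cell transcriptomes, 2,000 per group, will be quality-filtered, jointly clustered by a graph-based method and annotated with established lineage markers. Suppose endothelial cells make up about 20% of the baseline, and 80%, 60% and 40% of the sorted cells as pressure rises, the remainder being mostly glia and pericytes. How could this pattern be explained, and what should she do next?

Let's start with where the plasmid sits. It is on bubbles inside vessels, so gentle oscillation delivers it mainly to endothelium. Stronger oscillation opens the blood-brain barrier and lets it reach pericytes and glia. We would therefore expect the endothelial share to fall as pressure rises.

Could our classification create that trend? Endothelial cells have distinctive markers such as Cldn5 and Pecam1, and joint clustering applies the same rule to every group. To turn a true 80% into 40%, we would have to mislabel half the endothelial cells specifically at high pressure. Some stressed cells or endothelial-pericyte doublets might shift a few points, but hardly forty.

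Next we ask what else separates the samples from the baseline. They were sorted and it was not, so differences in surviving the sorter will not cancel. That makes the apparent fourfold, threefold and twofold enrichments approximate. However, all three pressure groups went through the same dissociation and sort, so the baseline cannot change their ranking.

We also need to separate share from yield. If 0.4 MPa transfected more than twice as many cells overall, it would reach more endothelial cells than 0.1 MPa despite being less selective. Sequencing 2,000 cells per group hides that, although the sorter's counts will help reveal it. This affects how much delivery she gets without undermining the selectivity trend.

We can thus read the pattern as endothelial-selective transfection at low pressure, with increasing delivery beyond the endothelium at higher pressure. She should take 0.1 MPa forward, confirm in sections that mRuby colocalises with an endothelial marker in enough vessels for her purpose, and check barrier integrity with contrast MRI or a tracer. She would move to 0.2 MPa only if coverage were too low and the extra off-target expression acceptable.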